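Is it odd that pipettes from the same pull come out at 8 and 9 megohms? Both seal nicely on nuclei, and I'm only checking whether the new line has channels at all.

No, that's normal. The two halves of a pull are rarely identical, and 8 and 9 megohms are both good for nuclear patching. Since they seal well, leave the puller alone and carry on.

Empty patches are common, so try 15 to 20 good seals under activating conditions, alongside a known positive line, before calling the new one negative.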